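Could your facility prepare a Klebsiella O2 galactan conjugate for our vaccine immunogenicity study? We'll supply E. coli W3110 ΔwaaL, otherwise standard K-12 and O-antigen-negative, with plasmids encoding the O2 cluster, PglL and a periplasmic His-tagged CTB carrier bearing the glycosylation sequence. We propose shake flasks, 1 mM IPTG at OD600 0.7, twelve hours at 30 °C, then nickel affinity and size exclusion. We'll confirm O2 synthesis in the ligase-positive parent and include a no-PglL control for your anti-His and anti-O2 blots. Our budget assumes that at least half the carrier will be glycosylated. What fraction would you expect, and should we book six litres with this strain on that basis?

O2 production in the ligase-positive parent would show that the galactan is made, exported and accepted by WaaL. Your production strain depends on PglL transferring it to a protein, so that result cannot supply a glycosylated fraction. Deleting waaL removes competition for the glycan, but it also leaves other lipid-linked sugars available to an enzyme with loose substrate specificity.

That matters because K-12 is O-antigen-negative through a disruption of wbbL, with the rest of its machinery still present. WecA makes undecaprenyl pyrophosphate-linked GlcNAc, which the O2 pathway needs as a primer, and the native Wzx flippase can move that unextended precursor into the periplasm. PglL could then put a single GlcNAc on the acceptor serine, permanently excluding galactan from that site. How strongly this competes in your strain is uncertain, but it could consume much of the carrier.

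The proposed blots would probably miss it. Carrier bearing one GlcNAc is only 203 Da heavier, so it would run essentially alongside the no-PglL control and remain negative with anti-O2. You could see a convincing O2 ladder and read the lower band as unused carrier, then lose time adjusting induction when those sites are already occupied. Purification would not rescue the yield, since nickel binds all forms and CTB can assemble them into mixed pentamers. I would provisionally expect a minority of subunits to carry O2 polymer, and cannot defend a precise figure or a budget based on half.

Hold the six-litre booking and run one small flask under the proposed conditions. Estimate the polymer-bearing fraction in the nickel eluate before size exclusion, and use intact mass to look for the 203 Da addition in the apparently unmodified carrier. If at least half carries polymer, book the run. If it falls short and the addition is prominent, delete the residual O16 cluster, including wzx, while retaining wecA, before scaling up. If it falls short without the addition, keep the strain and recalculate the volume and budget from the measured yield.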